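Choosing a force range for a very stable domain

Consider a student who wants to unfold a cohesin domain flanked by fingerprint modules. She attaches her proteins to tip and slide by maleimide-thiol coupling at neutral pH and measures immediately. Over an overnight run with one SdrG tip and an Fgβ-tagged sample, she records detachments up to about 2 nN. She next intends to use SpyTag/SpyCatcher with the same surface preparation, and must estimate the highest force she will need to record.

The telling detail is that one tip was pulled on all night. Repeated stretching probably hydrolyzed its maleimide adducts into their stronger, ring-open form. A covalent tether is loaded only once, with its anchors still ring-closed, so despite the stronger handle she should anticipate a maximum below 2 nN. Her current range should suffice. Because the evidence is sparse, she should measure the shortfall in a pilot, comparing single-tether force distributions at equal loading rates. For the greatest reach, she should retain SdrG or validate pre-hydrolyzed anchors at both ends.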